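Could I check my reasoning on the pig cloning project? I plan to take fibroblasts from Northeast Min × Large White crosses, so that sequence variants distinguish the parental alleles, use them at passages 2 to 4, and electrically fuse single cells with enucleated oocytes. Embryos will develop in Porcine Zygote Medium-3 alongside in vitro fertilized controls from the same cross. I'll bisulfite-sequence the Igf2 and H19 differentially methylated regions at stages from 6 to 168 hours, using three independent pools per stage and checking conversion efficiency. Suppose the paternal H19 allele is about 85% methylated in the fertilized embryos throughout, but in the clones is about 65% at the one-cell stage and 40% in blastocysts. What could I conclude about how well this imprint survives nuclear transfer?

The fertilized embryos hold 85% throughout, so your medium and assay are compatible with a stable imprint, and the sequence variants ensure you are following the paternal allele. Could the fibroblasts have lost methylation in culture before you ever fused them? Imprints can drift with prolonged passaging, but passages 2 to 4 leave little time for that. More decisively, a deficit brought in by the donor would lower the starting value, whereas your clones fall a further 25 points between the one-cell and blastocyst stages. That loss happens in the embryos, whatever the donors carried. Donor status only affects how you explain the initial gap between 65% and 85%, and sequencing an aliquot of the fibroblasts would tell you that if you wanted to date the earliest loss.

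Provided the three pools agree, you can conclude that the paternal H19 imprint is poorly maintained after nuclear transfer. It is already low at the one-cell stage and erodes to about half the normal level by the blastocyst, while fertilized embryos preserve it.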